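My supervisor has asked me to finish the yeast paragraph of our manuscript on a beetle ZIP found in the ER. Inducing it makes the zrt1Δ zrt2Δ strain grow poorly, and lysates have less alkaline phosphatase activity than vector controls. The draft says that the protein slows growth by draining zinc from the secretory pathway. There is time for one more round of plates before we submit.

That sentence claims more than we know. The phosphatase suggests that secretory zinc fell, but doesn't show that the fall limits growth. Whatever leaves the ER arrives in the cytosol, where it may do the harm despite the missing importers.

Withdrawing zinc separates these explanations, as it should ease an excess and do nothing good for a shortage. I'll spot the beetle and vector strains on induction agar alone and with 20 µM TPEN, which reaches zinc inside cells. If the control suffers, I'll use less. Only stronger growth of the beetle strain itself will count as rescue, and in that case our sentence becomes "consistent with zinc transport into the cytosol."

With spare agar I'll try 3 mM ZnCl₂. Improvement would favor the draft's explanation, whereas deterioration alone might be two independent insults.

I'd also like a ZRT1 promoter-luciferase reading, which should drop if cytosolic zinc rises. The excess-zinc explanation comes from indirect evidence on a single ZIP, so ours may differ. For now I'm marking the cause unresolved.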